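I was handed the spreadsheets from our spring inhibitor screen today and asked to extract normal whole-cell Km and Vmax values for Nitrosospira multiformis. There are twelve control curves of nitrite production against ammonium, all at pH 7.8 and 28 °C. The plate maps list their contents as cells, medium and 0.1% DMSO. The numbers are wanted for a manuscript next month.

These curves exist because screening compounds come dissolved in DMSO, and the controls get a matching dose. That isolates each compound's effect but tells me nothing about the solvent's own. At 0.1%, it can lower apparent Km and Vmax alike, by roughly 10% to a third, in cells that grow perfectly well. My organism appears more sensitive than Nitrosomonas europaea. Averaging twelve curves could just give me a precise underestimate.

I can't simply scale the numbers up, because labs disagree about the effect. I need to measure it here.

I'll wash four independent cultures and run each to saturation with and without 0.1% DMSO, side by side at the original pH and temperature. After fitting each curve, I'll take paired log ratios for each parameter and exponentiate mean ± t × SD/√n. I'm setting my tolerance now at 0.90 to 1.10, and both 95% intervals must fit inside it before I reuse anything.

The manuscript gets the solvent-free means and intervals, with Km identified as total ammonium. Meanwhile, I'm marking the spreadsheets "measured in DMSO, probably low."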